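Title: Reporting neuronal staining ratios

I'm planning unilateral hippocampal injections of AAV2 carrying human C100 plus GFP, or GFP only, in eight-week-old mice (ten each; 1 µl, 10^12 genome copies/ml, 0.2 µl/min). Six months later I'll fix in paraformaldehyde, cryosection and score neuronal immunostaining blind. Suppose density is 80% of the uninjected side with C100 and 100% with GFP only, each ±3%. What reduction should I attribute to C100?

Your design makes two comparisons. Dividing the injected side by the uninjected side in each mouse removes most variation in fixation, staining and baseline neuronal density. Comparing that ratio with the GFP-only group then accounts for the needle track, injected volume, capsid and GFP expression. AAV2 mainly transduces neurons near the injection site and expresses for many months, so it suits a local comparison at six months.

The point to consider is whether the uninjected side is a fair reference, since the two hippocampi are connected. If C100 also lowered staining there, your ratio would understate the effect. That would require substantial transfer of vector or secondary damage across the midline. AAV2 spreads little and undergoes limited retrograde transport, and your dose is a modest 10^9 genome copies in 1 µl. Any effect on the opposite side should therefore be small beside the local one. The GFP-only value of 100% also shows that the procedure itself leaves no detectable deficit.

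You should attribute a reduction of about 20% to C100, calculated as 1 − (80/100). If ±3% is the standard error of each group mean, the standard error of the difference is about 4 percentage points, giving a 95% confidence interval of roughly 11 to 29 points. If it is the standard deviation among ten mice, the interval narrows to roughly 17 to 23. The difference is clear in either case.

Use one ratio per mouse, averaged over matched sections, and compare the two groups of ten. You could then write: "Six months after injection, neuronal immunostaining density in the sampled hippocampal region was 20% lower with C100 plus GFP than with GFP alone, after normalization to the uninjected side."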